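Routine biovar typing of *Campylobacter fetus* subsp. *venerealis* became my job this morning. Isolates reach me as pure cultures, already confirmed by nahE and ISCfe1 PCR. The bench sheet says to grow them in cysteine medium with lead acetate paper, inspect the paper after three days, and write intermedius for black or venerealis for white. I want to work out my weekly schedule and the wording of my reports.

The two colours do not deserve equal confidence. Black shows that H₂S was made, but white could mean either that none will come or that it has not come yet. Something like 20% of intermedius isolates are in that second position on day three, so I will write "pending" there, however well they have grown.

Each run therefore needs five days at 37 °C in a sealed microaerobic jar. Starting on Friday puts my readings on Monday and Wednesday, and blackening at either counts as intermedius. I will include both known biovars and a blank, since a contaminant could resemble a late positive.

Wednesday should pick up most of the stragglers. Whatever remains white goes to L-cysteine transporter PCR, with 310 bp meaning venerealis and 714 bp meaning intermedius. The larger band overrules white paper, though I will report both. Without PCR, I can say only "presumptive venerealis".

My reports will state the method and duration, and notice of infection goes out immediately. Since five days rests on slender evidence, I will tally my readings against PCR.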